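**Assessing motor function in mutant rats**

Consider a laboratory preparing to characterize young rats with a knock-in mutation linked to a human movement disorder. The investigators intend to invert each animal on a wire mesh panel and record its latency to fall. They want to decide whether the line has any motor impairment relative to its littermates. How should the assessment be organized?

Score how each rat holds the mesh as well as how long, and try a rod before accepting equal latencies as normal function. Film the paws and tail, noting movement, hind paw hooking and tail wrapping. If mutants clearly fall earlier, the mesh has already demonstrated impaired performance.

The reason for caution comes from mice. Atp1a3 +/D801Y animals on C57BL/6NCrl show no significant loss of grid time but fall much sooner from a thin rod. They sometimes anchor themselves with hind paws and tail, which probably helps on the grid. In rats, a similar blind spot is a risk to check.

The mouse apparatus is a 3 mm metal rod, 36 inches long, set between posts 24 inches above padding, with three trials of up to 60 seconds. Confirm with wild-type rats that the dimensions are safe and manageable, adjusting them as needed. Run both tasks on the same animals in balanced order, with rest. Record falls, hindlimb lifting and travel, crediting arrival at a post as success.

If mutants fall early only from the rod, report a motor deficit and measure grip force to help determine whether weakness contributes.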